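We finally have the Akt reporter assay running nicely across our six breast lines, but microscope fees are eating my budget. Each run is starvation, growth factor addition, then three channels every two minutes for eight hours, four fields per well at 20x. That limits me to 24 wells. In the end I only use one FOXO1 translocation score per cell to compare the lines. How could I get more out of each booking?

Cut frames first, and keep the runs long enough to score after the first hour. Early export can be partly independent of Akt, as in MCF10A given EGF plus insulin. Your lines may differ, so check once in each when MK-2206 and, separately, ipatasertib hold the reporter near baseline. Try 30 minutes of baseline and three hours after stimulation, scoring each cell's median from 90 minutes onward. Starve off the microscope, staggering plates so that two fit into one booking.

Image two fields per well every 15 minutes, dropping the third channel unless it feeds your score. That should accommodate 96 wells, depending on stage and autofocus time. Switching to 10x gives four times the area per field and usually resolves translocation well.

Before changing anything, truncate and subsample your existing movies, and check that the late scores and ranking of the lines hold. If your score depends on late pulsing, keep the duration and interval and cut fields instead. If one late timepoint suffices, fix plates and image them off peak.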